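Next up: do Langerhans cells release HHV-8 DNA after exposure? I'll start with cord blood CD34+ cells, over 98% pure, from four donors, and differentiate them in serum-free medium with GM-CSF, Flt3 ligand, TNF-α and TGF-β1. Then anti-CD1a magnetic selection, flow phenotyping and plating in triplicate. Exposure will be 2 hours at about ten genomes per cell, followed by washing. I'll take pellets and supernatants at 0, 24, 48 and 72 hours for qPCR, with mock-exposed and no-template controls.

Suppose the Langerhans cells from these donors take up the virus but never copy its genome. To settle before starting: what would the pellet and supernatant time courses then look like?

Pellet DNA would be highest at 0 hours and then hold steady or fall. Supernatant DNA would start low after washing, probably rise somewhat by 24 hours, and then level off or decline. Total copies per well, pellet plus supernatant, would never exceed the 0-hour total beyond assay scatter. Mock and no-template controls would stay negative.

Every genome would have come from the inoculum. Only part of the ten genomes per cell will survive washing, and these can persist in nuclei, be degraded in endosomes, or return to the medium as virions detach, vesicles recycle and cells die. qPCR counts this returned DNA too, so the cells could release HHV-8 DNA without making any.

Could dermal-type dendritic cells, infected through DC-SIGN, add a rise of their own? That would need an appreciable population replicating the virus. Serum-free culture with TGF-β1 drives differentiation towards Langerhans cells and suppresses DC-SIGN, and there is no IL-4 to induce it. CD1a selection enriches them further, and flow phenotyping would reveal a sizeable second population before exposure. The few stray cells left are unlikely to reshape either curve.

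I'll express both fractions as copies per well and plot their sum for each donor. A flat or falling sum is the prediction for uptake without copying, whereas a sustained, several-fold climb above the 0-hour total would indicate new genomes.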